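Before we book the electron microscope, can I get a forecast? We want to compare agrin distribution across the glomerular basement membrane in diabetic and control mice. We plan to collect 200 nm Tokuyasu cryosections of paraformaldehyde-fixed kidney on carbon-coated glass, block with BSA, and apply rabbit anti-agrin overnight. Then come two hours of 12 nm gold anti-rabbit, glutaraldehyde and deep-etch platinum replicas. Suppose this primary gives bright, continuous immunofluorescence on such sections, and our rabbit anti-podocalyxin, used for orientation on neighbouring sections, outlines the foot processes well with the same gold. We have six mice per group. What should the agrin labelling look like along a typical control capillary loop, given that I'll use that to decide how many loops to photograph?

Agrin lies within the glomerular basement membrane, a dense mesh of laminin, collagen IV and proteoglycan that has here been crosslinked with paraformaldehyde. The bright, continuous fluorescence tells me the epitope survives and the primary reaches it, so I am not worried about fixation destroying the antigen. The podocalyxin result tells me the gold conjugate recognizes rabbit IgG and remains visible through replication, so a bad secondary or wholesale particle loss also seems unlikely.

But podocalyxin sits on membranes facing the open urinary space, where gold can approach freely. Labelling thawed cryosections works best on exposed targets like that. To reach agrin below the cut face, a rigid 12 nm particle, nearer 20 nm or more with its antibody coat, has to enter a matrix that restricts much smaller proteins. A flexible fluorescent IgG has a better chance, and neither control tests whether gold can follow it.

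I therefore expect gold to find mainly the primary antibodies exposed at the cut surface, a small share of those in a 200 nm section. Fluorescence sums signal through the depth and blurs it over a few hundred nanometres, so a continuous line does not promise closely spaced particles. The overnight primary cannot fix exclusion of the secondary, and etching exposes more matrix only after labelling is over.

That matters for the comparison. A handful of particles cannot define a profile across the membrane, and gaps in one loop would say little about missing agrin. Diabetic matrix might also differ in accessibility, so I would trust pooled particle positions more than absolute density.

My forecast for a typical control loop is sparse, scattered gold over the basement membrane, perhaps zero to a few particles per micrometre with long bare stretches, even beside well-labelled podocalyxin sections. I would budget about thirty loops per mouse, pooling positions within each animal and treating the six mice as the replicates. Before booking the full run, I would count one control replica and adjust that number to yield a few hundred particles per mouse. I am fairly confident about the sparseness, much less so about the exact density.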